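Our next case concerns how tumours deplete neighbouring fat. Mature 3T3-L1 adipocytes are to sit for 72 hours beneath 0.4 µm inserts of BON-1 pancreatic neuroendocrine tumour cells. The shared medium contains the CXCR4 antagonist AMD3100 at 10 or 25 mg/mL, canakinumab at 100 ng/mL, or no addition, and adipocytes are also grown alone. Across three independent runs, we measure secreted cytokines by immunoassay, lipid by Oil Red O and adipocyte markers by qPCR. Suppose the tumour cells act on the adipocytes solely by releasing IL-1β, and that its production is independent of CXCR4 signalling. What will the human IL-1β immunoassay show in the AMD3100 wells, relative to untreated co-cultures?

I'll convert the dose first. AMD3100 is about 503 g/mol as free base, so 10 and 25 mg/mL are roughly 20 and 50 mM, or 13 and 31 mM as the common octahydrochloride. Around 1 to 10 µM blocks CXCR4, so this is at least a thousandfold excess.

Could that injure enough tumour cells to change IL-1β output? The salt would add roughly 100 to 280 mOsm to medium of about 300. It would also release around four protons per molecule, giving roughly 50 to 125 mM acid against 15 to 45 mM bicarbonate, which exhausts the buffer. Even if it were neutralised, the cells would face concentrated, metal-binding polycation. I would expect injury within hours, while untreated cells keep secreting for three days.

Dying cells might release stored IL-1β, but much would be precursor, and I doubt a small, one-off store would match 72 hours of secretion.

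I therefore expect human IL-1β to be markedly lower in the AMD3100 wells, possibly near the detection floor at 25 mg/mL, through toxicity that mimics CXCR4 dependence. I would check whether µg/mL was intended, then use about 1 to 25 µM and measure viability in both compartments. At a non-toxic dose, IL-1β should match untreated co-cultures.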